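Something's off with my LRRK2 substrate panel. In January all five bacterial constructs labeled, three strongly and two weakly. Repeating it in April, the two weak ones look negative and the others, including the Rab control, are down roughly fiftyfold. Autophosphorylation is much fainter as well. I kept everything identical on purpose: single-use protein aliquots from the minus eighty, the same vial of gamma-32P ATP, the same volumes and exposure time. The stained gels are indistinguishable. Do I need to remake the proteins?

No, your proteins are almost certainly fine. The 32P has decayed. Its half-life is 14.3 days, so eleven to twelve weeks leaves about 2% of the starting activity. That matches your fiftyfold drop, explains the fainter autophosphorylation and would put the two weak substrates below background.

Order a fresh vial and repeat with your existing aliquots, using the same microcuries per reaction and cold ATP concentration as in January. Adding more old stock can't realistically make up the difference. To confirm it today, count a dilution of the old vial and compare that with its original stated activity.

Run the Rab control first when the new label arrives. Only if it is still weak would I make fresh buffer and then test another lot of LRRK2. In future, calculate the volume from the vial's reference date and aim to use it within a month.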